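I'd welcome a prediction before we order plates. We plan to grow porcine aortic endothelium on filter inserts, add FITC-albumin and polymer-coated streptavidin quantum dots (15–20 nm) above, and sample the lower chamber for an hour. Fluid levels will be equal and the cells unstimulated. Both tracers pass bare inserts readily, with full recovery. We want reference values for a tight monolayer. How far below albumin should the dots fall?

Dots sticking to the filter is the familiar hazard, and your full recovery through bare inserts answers it. What catches my attention is "how far below", which takes the order as settled by the tracers' dimensions. Dimensions decide the race when the competitors follow the same course. A living layer can offer more than one, and which a tracer takes may depend on its surface.

Albumin should mostly slip between your cells. The dots may not have to: in rat microvascular endothelium on capture substrates, they appear to move through the cell bodies, with their coating a suspected but unproven reason. If that happens on your inserts, they will read higher than their diameter suggests, and you might declare a tight monolayer leaky.

I therefore wouldn't count on them falling below albumin at all. Size is predictive only where the route is shared, and in the rat cultures the dots' apparent permeability is about four times that of an albumin-sized protein. Treat that as a warning, without expecting the same number. Your cells differ, and the figure may include dots retained in cytoplasm, which would never reach your lower chamber.

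Run a few pilot inserts with a large protein as well, such as 300 kDa phycoerythrin-NeutrAvidin, using about 0.1 µM of each tracer. Afterwards, wash the cells and image the dots against cell borders and nuclei. If the large protein lags well behind albumin while the dots outrun it and label the cell bodies diffusely, that points to selective junctions with a separate path for dots. Base your tightness reference on the two proteins, and report the dots separately.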